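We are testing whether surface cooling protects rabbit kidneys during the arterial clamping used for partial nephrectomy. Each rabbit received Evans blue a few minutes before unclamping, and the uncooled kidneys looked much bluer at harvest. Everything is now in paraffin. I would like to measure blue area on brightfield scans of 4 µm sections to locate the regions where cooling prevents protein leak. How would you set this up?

Stain the sections with an antibody validated against rabbit albumin, and make that your readout. Blue area would mainly measure blood that entered after injection, because escaped dye can be invisible in thin sections of even your bluest kidney.

Quench peroxidase and include no-primary controls. Compare groups by the percentage of tubules per zone showing luminal or diffuse cytoplasmic albumin, leaving out vessels and fine droplets. Keep the dye for judging gross leak and reflow. This advice rests on limited rat observations, so verify it with adjacent unstained and immunostained sections.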